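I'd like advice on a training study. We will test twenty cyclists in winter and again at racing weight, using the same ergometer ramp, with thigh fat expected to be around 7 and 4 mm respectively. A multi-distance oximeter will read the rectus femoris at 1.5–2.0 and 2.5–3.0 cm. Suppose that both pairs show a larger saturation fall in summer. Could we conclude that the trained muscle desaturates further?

Your second measurement draws on much of the same material as your first. When that material biases one, it can move the other in step, so their agreement adds less than it seems to. In phage sequencing, a pile-up of read edges and a step in coverage can both place a genome's end too far inward. Nobody knows why the tip is missed, but both signs come from one DNA library.

Your pairs both look through one fat layer, which will thin between visits. Fat desaturates less than working muscle, so it probably mutes the winter fall more than the summer one. You could credit the muscle with a change in its covering.

Matching pairs cannot exclude this, however lean the riders. Working from the slope of log amplitude against distance removes most of the effect of skin pigment, whereas millimetres of fat remain in both signals. Measure adipose thickness at the probe site at every visit. For each pair and season, fit the fall from light pedalling to exhaustion against thickness, and report the slope with its confidence interval. A negative slope supports dilution, while a flat one among twenty riders is inconclusive. Also check whether total hemoglobin is higher at the long pair, which suggests layering. If falls depend on thickness, account for it before attributing anything to training.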